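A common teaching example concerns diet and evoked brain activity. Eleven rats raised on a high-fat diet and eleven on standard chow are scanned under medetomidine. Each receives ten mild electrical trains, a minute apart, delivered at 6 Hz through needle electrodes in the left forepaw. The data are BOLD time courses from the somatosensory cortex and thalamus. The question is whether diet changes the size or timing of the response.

Before averaging a group, ask whether the stimulus could have put its members into different states. This happens when high-frequency trains are delivered directly to hippocampal pathways. About half of those sessions show a prolonged first hippocampal response, probably from afterdischarges, and their later responses differ too. Such sessions must be classified before groups are compared, because an unequal mixture can pass for a treatment effect.

Here the electrodes are in the forepaw. Mild 6 Hz stimulation reaches the brain through ordinary sensory pathways and does not provoke hippocampal afterdischarges. The usual group average is therefore appropriate.

1. Inspect the scans for motion and unstable physiology, applying exclusion rules without knowledge of diet.

2. For every train and region, take the mean of the preceding 12 seconds as the baseline, and calculate percent change as 100 × (signal / baseline − 1).

3. Plot amplitude against train number to check that responses are steady. Average the steady trains within each rat, using the same range in both groups.

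4. Measure the amplitude and time to peak of each averaged response. Timing deserves its own comparison because it can shift while amplitude stays the same.

5. Compare the diets with Welch's t test, entering one value per rat for each region and measure. Trains from the same rat are not independent replicates.

6. Report the differences with confidence intervals, show the individual values, and allow for the number of comparisons.

All rats with usable scans contribute to a single comparison. Dividing them by how quickly their first response faded would put an arbitrary boundary through ordinary variation and reduce precision. When interpreting the outcome, remember that BOLD depends on blood vessels as well as neurons, and diet may affect either.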